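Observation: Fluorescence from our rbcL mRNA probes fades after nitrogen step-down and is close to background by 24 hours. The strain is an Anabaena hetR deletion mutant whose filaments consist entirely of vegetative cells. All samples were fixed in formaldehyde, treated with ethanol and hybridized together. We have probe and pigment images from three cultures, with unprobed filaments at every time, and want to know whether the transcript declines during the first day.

These images arise when probes enter fixed cells and bind their target, adding fluorescence to a background from photosynthetic pigments. Signal can therefore fall because there is less RNA, less background or less probe entry.

Entry becomes a particular concern in heterocysts. They can turn blank around a day after step-down and label again around two days, probably because their newly completed envelope temporarily resists permeabilization. Such cells require later samples and independent staging.

This mutant, however, makes only vegetative cells. It never builds that envelope, so there is no reason to extend the experiment in search of recovery. Analyze the existing series in the ordinary way.

1. Confirm that laser power, detector gain and emission bands were identical across samples, and exclude saturated images.
2. Outline the cells and measure mean intensity in both channels, subtracting the cell-free background.
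3. For each time, calculate k as the ratio of probe channel to pigment channel in unprobed cells. Use the matching time because nitrogen starvation changes pigmentation.
4. For each probed cell, calculate corrected signal = probe channel − k × pigment channel.
5. Average within each culture, then plot the three culture means against time. Treat cultures as the replicates when estimating uncertainty.
6. Apply the routine validation for any probe set. A strain lacking the probed region tests specificity where such a strain is viable, and RT-qPCR can corroborate the trend.

If the decline survives pigment correction, report that rbcL mRNA falls over the first day of nitrogen deprivation in this mutant. Describe the last sample as near the detection limit, since a few transcripts may remain. The measurement reflects abundance and does not separate slower transcription from faster decay.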